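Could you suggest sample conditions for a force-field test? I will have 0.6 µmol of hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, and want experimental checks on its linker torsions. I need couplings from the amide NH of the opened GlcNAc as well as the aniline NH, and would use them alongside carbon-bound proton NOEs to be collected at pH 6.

The customary choice is pH 6, or perhaps 8, to protect the amide from exchange, but both fall below the optimum for your pair of protons. In this compound that optimum is pH 9.4 at 5 °C, and the amide is still readable there.

Dissolve your 0.6 µmol in 600 µL of 95% H2O/5% D2O to give 1 mM. Adjust to pH 9.4, cool to 5 °C, and measure the NH splittings in a 1D proton spectrum. Verify that the carbon-bound proton shifts agree with those at pH 6, then test the force field against couplings and NOEs together.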